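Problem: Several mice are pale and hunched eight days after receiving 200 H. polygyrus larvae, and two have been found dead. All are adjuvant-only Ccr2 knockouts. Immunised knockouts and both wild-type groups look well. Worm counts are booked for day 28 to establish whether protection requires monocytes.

Likely cause: Unvaccinated CCR2-deficient mice can bleed fatally as larvae leave the intestinal wall on days 7–9, whereas immunised knockouts survive and expel them.

Action: Apply humane endpoints now and check for bleeding at necropsy, since evidence for this pattern is limited. Report survival, and enter the lost counts as unavailable, never zero. Replace the interaction test with the burden difference between immunised knockouts and immunised wild types, including a confidence interval. Wild-type controls confirm infection. Next time, sample unvaccinated knockouts and comparators on days 5–6, which shows establishment but not expulsion.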